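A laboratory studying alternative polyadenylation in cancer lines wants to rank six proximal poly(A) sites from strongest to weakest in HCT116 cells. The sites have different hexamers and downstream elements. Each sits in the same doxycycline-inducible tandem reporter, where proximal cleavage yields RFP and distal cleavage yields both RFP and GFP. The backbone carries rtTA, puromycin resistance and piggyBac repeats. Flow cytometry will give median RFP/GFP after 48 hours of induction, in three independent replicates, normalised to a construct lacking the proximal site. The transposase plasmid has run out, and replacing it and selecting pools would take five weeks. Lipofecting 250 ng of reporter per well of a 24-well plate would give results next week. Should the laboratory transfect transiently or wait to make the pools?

My first worry with transient transfection is that plasmid dose varies enormously between cells. But both colours come from the same transcription unit, so dose largely cancels in RFP/GFP, and a stronger proximal site should give a higher ratio. PiggyBac pools would vary in copy number and insertion site too.

Does anything in the reporter need integration? The rtTA is on the backbone, so each transfected cell receives its own activator, and the piggyBac repeats simply go unused. HCT116 cells generally lipofect well, and 48 hours of induction falls within the normal window for transient expression.

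Could the plasmid be processed differently from a chromosomal copy? Chromatin and elongation rate can affect poly(A) site choice, so absolute usage might shift. However, hexamers and downstream elements are recognised on the RNA by the same cleavage factors either way, and all six sites face the same distal competitor at the same spacing. I would expect a shared shift rather than a reordering. Differences in stability between the short and long transcripts are likewise mostly shared, and pools would not remove them.

I also wonder whether high copy number could saturate the cleavage machinery. That is conceivable in the brightest cells, but 250 ng is a modest dose for this well size, and saturation would more plausibly compress the differences than reverse them. The more practical issue is at the dim end, where untransfected cells and autofluorescence would distort the median. Gating deals with both, provided I gate on RFP, since gating on GFP would discard cells precisely because their proximal site is strong.

I am confident that five more weeks would buy little for a ranking, although near ties may stay unresolved by either method. I would transfect transiently now, taking the medians from the same intermediate RFP-positive window for every construct.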